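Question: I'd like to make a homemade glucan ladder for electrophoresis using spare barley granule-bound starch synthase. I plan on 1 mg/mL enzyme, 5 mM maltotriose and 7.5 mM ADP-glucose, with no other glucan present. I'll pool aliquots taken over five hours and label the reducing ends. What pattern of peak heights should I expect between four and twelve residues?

Best answer: Every rung is both made and consumed by one enzyme, so its height depends on the rates on either side. You get a smooth envelope when neighbouring steps behave alike. Where a slow step precedes faster ones, material collects before the change and is scarce after it.

This enzyme has such a change, of unknown origin. It seems to add singly to short chains, but from eight residues it works almost three times faster and appears processive. Expect strong short rungs, accumulation at seven, then a faint tail towards twenty. Your upper markers may be too weak to use.

Run a second reaction on an acceptor of eight to ten residues, at the same concentrations, sampling within the first hour. Don't calibrate on seven alone, since it reacts unlike its products. To choose pooling times, measure rates for each length at equal, subsaturating molarity and build a distributive model. Check both reactions against it at equal glucose incorporation, and wherever the tails exceed it, blend by the measured peak areas.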